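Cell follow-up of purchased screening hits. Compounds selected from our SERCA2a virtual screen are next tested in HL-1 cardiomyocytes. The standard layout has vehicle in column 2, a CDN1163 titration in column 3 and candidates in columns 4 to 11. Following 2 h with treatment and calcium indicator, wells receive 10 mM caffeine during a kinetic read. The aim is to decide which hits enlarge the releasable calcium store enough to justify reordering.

1. **Capture the recovery.** Take 10 s of baseline and read at intervals of 2 s or less for two to three minutes. High CDN1163 doses can extend half-decay from a few seconds to many tens. Pilot this locally, as supporting evidence is sparse.
2. **Normalize to column 2.** Use 100 × ΔF / mean vehicle ΔF, with ΔF equal to peak minus baseline. Column 3 only confirms responsiveness, because delayed clearance may exaggerate its peaks.
3. **Log half-decay everywhere.** Count from the peak until half of ΔF is lost, or record a lower bound. Under sustained caffeine this mainly tracks Na⁺/Ca²⁺ exchange, so slowing warns of another target without proving which.
4. **Mark slow doses as confounded.** Plot both readouts by dose and start with a limit of twice vehicle half-decay. Adjust it for well-to-well variation, since it has not been validated.
5. **Compare the remaining doses.** Use maximal amplitude and EC₅₀, which requires a plateau. Keep bell-shaped curves apart, because ordinary fits misdescribe them.
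6. **Verify by microsomal ATPase assay.** Store loading is only indirect evidence of SERCA activation.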